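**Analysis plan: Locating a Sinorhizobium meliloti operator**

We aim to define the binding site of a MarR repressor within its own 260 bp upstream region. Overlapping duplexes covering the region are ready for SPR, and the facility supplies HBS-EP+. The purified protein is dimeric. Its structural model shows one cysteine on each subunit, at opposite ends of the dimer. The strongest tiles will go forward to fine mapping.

The cysteines, although too distant to pair internally, could join separate dimers. Such multimers could make every tile respond strongly, invalidating our ranking. We will therefore supplement running and sample buffers with fresh 1 mM DTT from the first screen.

Should all tiles bind, we will retest freshly reduced protein under otherwise identical conditions before adjusting dose, salt or competitor. Because support for this precaution comes from one regulator, we will also compare reduced, untreated and peroxide-treated protein by mass photometry, looking for larger species that DTT removes.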